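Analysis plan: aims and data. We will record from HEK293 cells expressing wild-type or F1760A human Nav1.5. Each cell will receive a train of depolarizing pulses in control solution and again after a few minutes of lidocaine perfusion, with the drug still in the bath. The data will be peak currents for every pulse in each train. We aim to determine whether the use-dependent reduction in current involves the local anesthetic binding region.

The primary comparison will be F1760A against wild type. We considered whether another mutant was required, because F1760A alone is inadequate for mapping the rise in current that follows a day of mexiletine and washout. That rise persists in F1760A and is lost in Y1767A. Our endpoint, however, is acute block with lidocaine present. F1760 is the established determinant of that block, and no slow enhancement is being measured.

For each train, we will calculate use-dependent reduction as 1 − (last-pulse peak / first-pulse peak). Subtracting the same cell's control value from its lidocaine value will give the drug-dependent component. We will first confirm that wild type shows the expected block, and then compare this component between constructs, nesting cells within transfections. The difference will be reported with its confidence interval.

Inactivation and recovery in control solution will also be described, since gating influences use-dependent block. Weaker block in the mutant will be interpreted as dependence on F1760. The study will proceed with these two constructs.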